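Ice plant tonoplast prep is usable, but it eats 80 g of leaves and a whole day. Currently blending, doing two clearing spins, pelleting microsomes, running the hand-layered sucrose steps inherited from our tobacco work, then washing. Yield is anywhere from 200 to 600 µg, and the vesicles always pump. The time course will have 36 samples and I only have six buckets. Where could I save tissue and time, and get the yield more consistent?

Try 20 to 25 g of leaf, one clearing spin and a single sucrose cushion. At your present recovery that gives roughly 50 to 190 µg, so check that the low end covers your assays.

- Clear once at 10,000 g for 15 minutes, and pellet microsomes in a fixed-angle rotor if you have one, freeing the buckets.
- Layer microsomes in 250 mM sucrose over 22% (w/w) sucrose and spin at 100,000 g for 90 minutes. Light cushions generally suit ice plant, but tonoplast can run denser, as in Salicornia, so check the cushion and pellet for nitrate-sensitive ATPase activity once. If much of the total is getting through, locate the peak on a continuous 20 to 45% gradient and choose steps that bracket it.
- Standardise leaf age, buffer ratio and blending time, as uneven breakage is a likely source of scatter.
- Harvest at the same hour and check that the homogenate stays above pH 7.5. Ice plant in CAM accumulates acid overnight, so morning samples may need 100 mM buffer.

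Split one harvest between the old and new methods first, comparing yield, pumping and vanadate-sensitive ATPase contamination. Record microsomal protein too. If that varies, look at extraction, and if only the final yield varies, look at the gradient and wash.

For the time course, snap-freeze microsomes with 10% glycerol and store them at −80 °C, after confirming that pumping survives a thaw. Six runs of six, with time points mixed across runs, should then take about three days.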